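A measurement that can't tell a structure from its surroundings credits the structure with both. I've met this twice in today's reading.

To measure how much bacteriophage enters mammalian cells, people break the cells open and count the phage released. Any still stuck outside are scored as having entered. For phage that bind a surface sugar, the answer is to coax them off first with that sugar in solution.

Similarly, grinding up a lymph node and culturing it exaggerates how many bacteria got into its immune tissue, because the capsule and attached vessels go into the grinder too. Trimming is unlikely to remove them all, so location has to come from stained sections.

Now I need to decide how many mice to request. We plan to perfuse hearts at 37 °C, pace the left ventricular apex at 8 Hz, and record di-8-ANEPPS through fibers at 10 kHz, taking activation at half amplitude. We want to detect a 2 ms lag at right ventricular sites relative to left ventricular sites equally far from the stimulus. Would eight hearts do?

I'm calling a signal "right ventricular" because of where I collect it, which is how outside phage come to be called internal. That wall is thin. It corresponds to the cell interior or the immune tissue, and the septum behind it is probably the unwanted extra. I can't wash a septum away, so as with the node, I need a second way of looking.

The direction is something I have to know about hearts. With left ventricular pacing, right ventricular upstrokes often finish with a slow phase, which raises their amplitude and makes the halfway crossing about 2 ms late. That's my entire effect, and more mice would only make it more convincing.

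So a pilot comes before the order. I'll map upstroke shapes on minimally filtered traces, then retime every site at the peak Savitzky–Golay derivative, using the shortest stable window and checking that the peak sits on the first fast phase. Since that only halves the error, I'll also time the steepest downstroke of unipolar electrograms. The variation in that electrical lag between hearts will set the number of mice.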